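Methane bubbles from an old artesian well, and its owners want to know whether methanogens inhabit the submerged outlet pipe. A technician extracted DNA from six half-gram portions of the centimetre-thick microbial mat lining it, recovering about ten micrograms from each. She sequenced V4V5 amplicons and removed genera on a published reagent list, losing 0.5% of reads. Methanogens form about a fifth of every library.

Begin with what enters the PCR. If the material contributes M gene copies and handling adds R, the fraction of reads due to handling is approximately R/(M + R). For a given procedure, R is a trace amount, while M varies enormously among habitats.

In nearly sterile groundwater, R can rival M. The added DNA can include methanogens, which reagent lists overlook because they were compiled mostly from bacterial work. In that setting, neither passing the filter nor matching the chemistry demonstrates residence, and controls sequenced with primers that cover archaea are necessary.

These extracts, however, came from a thick mat yielding micrograms of DNA. To explain a fifth of the reads, R/(M + R) would have to reach at least 0.2, making R a quarter of M. Reagent traces fall orders of magnitude short of that. Filtering changes little, since its multiplier is 1/(1 − 0.005), or about 1.005.

The ordinary reading therefore holds. The technician can report methanogens as abundant members of the mat, at about 20% of filtered reads.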